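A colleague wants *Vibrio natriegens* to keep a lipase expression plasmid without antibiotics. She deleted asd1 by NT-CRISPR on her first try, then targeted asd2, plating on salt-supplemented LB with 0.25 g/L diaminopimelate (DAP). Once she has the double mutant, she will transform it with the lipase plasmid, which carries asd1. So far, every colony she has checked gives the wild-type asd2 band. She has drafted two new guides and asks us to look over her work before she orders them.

The change most likely to help is to put the lipase plasmid in before deleting asd2. Her present order requires cells with no Asd to live on supplied DAP. That works in *E. coli*, but it does not appear to work in *V. natriegens*, possibly because DAP is poorly imported. Correctly edited cells would then be unable to build a wall, whichever guide she used. Her easy first deletion says nothing about rescue, since Asd2 was still making DAP synthesis possible.

I recommend the following.

1. Confirm the asd1 deletion. This organism has two active Asd enzymes, so removing asd2 takes away the last activity.
2. Check that the plasmid expresses asd1 constitutively and contains neither the asd2 guide target nor the deletion's homology arms. Her choice of asd1 is good because it supports growth alone.
3. Transform the single mutant with this plasmid, using an origin and temporary marker compatible with the editing plasmid.
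4. Delete asd2 on ordinary salt-supplemented medium, selecting for both plasmids. DAP should be unnecessary.
5. Edit an empty-vector strain on DAP medium alongside it. If only the complemented strain yields deletions, the guide works and failed rescue is the likely obstacle.
6. Identify mutants by PCR from outside the arms, sequence the products, and confirm that neither chromosomal gene remains. Do not screen for DAP dependence, which the plasmid will mask.
7. Cure the editing plasmid, withdraw antibiotics, and measure lipase plasmid retention over as many generations as a fermentation takes.

This advice rests on failed constructions in one strain background. Uptake has not been measured there, and complementing first is standard practice for essential genes rather than a proven fix for this case. The empty-vector control lets her check it in her own strain, so the new guides can wait.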